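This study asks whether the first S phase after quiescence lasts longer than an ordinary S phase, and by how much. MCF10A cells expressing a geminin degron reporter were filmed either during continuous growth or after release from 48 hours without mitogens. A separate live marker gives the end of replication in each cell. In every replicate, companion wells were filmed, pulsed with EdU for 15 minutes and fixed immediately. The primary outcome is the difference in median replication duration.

Start times will be calibrated separately for each condition before durations are compared. Reporter onset marks APC/C-Cdh1 inactivation, which roughly coincides with replication in cycling cells but precedes detectable synthesis by about an hour after starvation. Timing from onset would therefore add about an hour to the released group alone, and that error would pass directly into the primary outcome.

One detector will assign onset, t0, in all wells. Companion cells will be matched to their traces and grouped into 30-minute bins of time from onset to fixation, aiming for more than 50 cells per bin. Each condition's delay, d, will be the time at which median EdU rises and remains above that of reporter-low G1 cells.

Duration will be calculated as replication end − (t0 + d). We will report the difference with and without this correction.

Because the one-hour expectation rests on limited evidence, we will use our measured delays, checking that replicates agree and that the cycling value is near zero. Corrected durations will be interpreted as population estimates of detectable synthesis.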